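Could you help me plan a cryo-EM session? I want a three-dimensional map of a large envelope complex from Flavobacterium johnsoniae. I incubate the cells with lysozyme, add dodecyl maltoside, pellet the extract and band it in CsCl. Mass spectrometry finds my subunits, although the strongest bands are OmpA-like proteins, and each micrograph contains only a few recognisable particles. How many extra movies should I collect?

Improve the sample before booking more time. Treating intact cells probably leaves peptidoglycan fragments that tether those proteins into particles, which copurify with yours.

Lyse in detergent first, clarify, and spin at about 140,000 × g for 40 minutes. Resuspend the pellet in Tris buffer with 500 mM NaCl, 1% dodecyl maltoside, 5 mM EDTA, protease inhibitors and 0.5 mg/mL lysozyme. Incubate for 15 minutes at 37 °C, then pellet again, leaving the released proteins behind before CsCl.

The evidence is limited, so compare both orders on a split sample. Collect movies once your subunits dominate.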